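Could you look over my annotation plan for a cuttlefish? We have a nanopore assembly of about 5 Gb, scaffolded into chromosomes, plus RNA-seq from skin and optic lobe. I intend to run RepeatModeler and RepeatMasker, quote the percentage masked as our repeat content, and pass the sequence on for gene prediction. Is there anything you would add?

That percentage comes from two sources: matches to the library that RepeatModeler builds, and RepeatMasker's own detection of simple and low-complexity sequence. Library discovery is aimed at interspersed elements and the built-in tandem search at short units, which may be why some arrays slip through.

Whatever the cause, this pairing misses most tandem sequence in the large long-read assembly of the slug *Deroceras laeve*. Its summary looks reasonable and lists almost no satellites, yet standalone Tandem Repeats Finder (TRF) adds more than a quarter of the assembly. That is a slug figure and cannot be used to correct a cuttlefish total. With an assembly like yours, make the separate search routine and get your own number.

1. Run RepeatModeler and RepeatMasker as you intended, and keep all the coordinates.
2. Make a copy of the assembly with the interspersed repeats changed to Ns, so they aren't counted again.
3. Put that copy through TRF. This is the essential addition. You need no library, but write down the parameters, especially the maximum period, because longer units won't be reported.
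4. Collapse overlapping TRF hits, since the same array can be called at several periods. Take their union with the RepeatMasker intervals and divide its length by the full assembly length.
5. Subtract RepeatMasker's coverage, with its simple and low-complexity hits included, to see how much TRF contributes.
6. If the contribution is large, try softmasking the union on a single chromosome before gene prediction. Lowercasing those bases isn't known to give better models, so use your skin and optic lobe transcripts to confirm that supported coding exons are largely untouched before going genome-wide.

Whichever mask you settle on, quote the union as the cuttlefish's repeat content, with the TRF contribution and your counting method beside it.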